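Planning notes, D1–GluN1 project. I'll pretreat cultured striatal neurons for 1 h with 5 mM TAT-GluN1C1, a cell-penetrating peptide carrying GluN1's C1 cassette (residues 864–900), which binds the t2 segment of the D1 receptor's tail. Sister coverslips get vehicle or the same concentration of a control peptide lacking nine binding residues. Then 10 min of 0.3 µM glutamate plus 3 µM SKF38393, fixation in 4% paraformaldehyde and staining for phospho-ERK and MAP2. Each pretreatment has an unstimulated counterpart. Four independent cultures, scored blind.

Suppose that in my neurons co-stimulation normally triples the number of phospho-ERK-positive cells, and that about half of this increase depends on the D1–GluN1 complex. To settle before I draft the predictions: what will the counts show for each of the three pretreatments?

TAT carries cargo into cells because its arginine-rich sequence binds the cell surface and promotes uptake. The same positive charge damages membranes as the concentration rises, so these fusions are normally used at roughly 1–10 µM, and toxicity can appear in the tens of micromolar. My 5 mM is about a thousand times a working dose. For a peptide of roughly 6 kDa, it means about 30 mg/ml on the neurons for an hour. Removing nine binding residues leaves TAT intact, so the control peptide should be toxic too.

With vehicle, co-stimulation should triple the phospho-ERK-positive count as usual.

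With TAT-GluN1C1, I expect extensive injury and death before the agonists arrive, with beaded or lost MAP2-positive dendrites and detached cells. There should be few intact neurons to score and little or no response to stimulation. Calcium entering damaged cells might activate ERK in some survivors, so the residual counts could be erratic.

With the control peptide, I expect much the same damage. The unstimulated counterparts of both peptide groups will show it too, which will identify the pretreatment as the cause. They cannot rescue the comparison, because a lost response in dying neurons says nothing about the D1–GluN1 complex.

I need to check whether 5 mM is a slip for 5 µM or is the stock concentration. Before committing four cultures, I will try both peptides at 1, 5 and 10 µM, checking MAP2 morphology and dye exclusion.

At a tolerated dose that fully disrupts the complex, the predictions are about threefold over baseline for vehicle, threefold for the control peptide and twofold for TAT-GluN1C1, since halving an increase from 1 to 3 leaves 2. Those predictions apply only once the dose is corrected.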